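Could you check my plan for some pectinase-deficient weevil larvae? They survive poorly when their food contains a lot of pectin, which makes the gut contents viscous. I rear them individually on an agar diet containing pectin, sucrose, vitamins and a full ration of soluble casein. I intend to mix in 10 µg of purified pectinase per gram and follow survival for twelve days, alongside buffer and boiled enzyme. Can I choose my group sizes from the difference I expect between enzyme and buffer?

Most people would size the groups on that difference, and here that is right. Boiled enzyme can partly rescue animals whose dietary protein is trapped behind cell walls they cannot open, which calls for larger groups and an unrelated protein control. Your larvae already get plenty of soluble casein, so a few more micrograms of protein should make no difference. Go ahead with your three groups, expecting boiled enzyme to resemble buffer. Confirm that the enzyme works in the diet and that boiling stops it, then compare survival with an ordinary Cox model.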